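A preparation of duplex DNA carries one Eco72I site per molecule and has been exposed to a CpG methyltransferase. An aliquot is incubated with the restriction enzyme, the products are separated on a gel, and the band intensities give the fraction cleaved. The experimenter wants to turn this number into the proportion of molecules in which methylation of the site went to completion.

Measure how much hemimethylated DNA your digest cuts, and use that fraction, h, to report a range.

The preparation contains unmethylated, hemimethylated and fully methylated fractions, with N + H + F = 1. Each contributes to the product bands according to its susceptibility. After 16 hours at 37 °C with 1.8 units of Eco72I per pmol, those susceptibilities are one, roughly one half, and nearly zero. The cleaved fraction is therefore

C ≈ N + hH.

If all unfinished molecules are unmethylated, N + H = C. If all are hemimethylated, N + H = C/h. Hence F lies between 1 − C/h, floored at zero, and 1 − C. Equating survival with completion picks the most optimistic end.

Nor can h be set to zero because the methyl adjoins the scissile bond or the calculated enzyme excess is small. A methyl on either strand protects only partly.

One half is a loose estimate and is not a rate ratio. Obtain your own h by digesting synthetic top-methylated and bottom-methylated duplexes with matching flanks, while confirming that an unmethylated duplex disappears and a fully methylated one survives.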